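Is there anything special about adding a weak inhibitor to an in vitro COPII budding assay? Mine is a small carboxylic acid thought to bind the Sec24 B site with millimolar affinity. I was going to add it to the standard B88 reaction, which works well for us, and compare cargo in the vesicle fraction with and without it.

**Best answer:** Switch from acetate to chloride first. B88 is rich in acetate, which binds the same B-site arginines that recognize export-signal carboxylates and presumably your compound. It could both depress baseline packaging and mask inhibition.

Use 20 mM HEPES (pH 7.2), 110 mM KCl and 2 mM MgCl2 for the reaction and final membrane wash. Keep your coat stocks in chloride too, and balance a sodium salt of the inhibitor with NaCl. The size of the interference is uncertain, so check it by testing both anions at equal ionic strength, with and without inhibitor.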